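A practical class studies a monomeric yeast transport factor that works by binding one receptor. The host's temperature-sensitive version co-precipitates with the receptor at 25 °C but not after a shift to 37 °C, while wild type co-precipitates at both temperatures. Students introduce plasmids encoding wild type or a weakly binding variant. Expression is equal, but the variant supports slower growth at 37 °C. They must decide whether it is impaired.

**1. What is the usual approach, and when does it fail?**

One compares rescue with wild type. This can mislead if inactivated host protein competes for the partner or hides defects through mixed assemblies.

**2. Does either happen here?**

No. Findings vary between systems, so check the binding data. This host protein releases the receptor at 37 °C, and a monomer forms no mixed assemblies.

**3. How should students proceed?**

They should compare replicate growth rates against wild-type and empty-vector controls in this host, and report the variant as impaired at 37 °C.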